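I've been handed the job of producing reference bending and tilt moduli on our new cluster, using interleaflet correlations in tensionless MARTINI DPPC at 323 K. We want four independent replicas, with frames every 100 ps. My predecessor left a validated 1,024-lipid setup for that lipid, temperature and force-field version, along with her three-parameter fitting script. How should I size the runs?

I'd like to inherit her size, which means inheriting its assumptions. Those mislead when the new system differs in a property on which the number depends. Here that property is the wavevector where the leaflets decouple. Moving to CHARMM36 would lower it from about 1.1 to 0.82 nm⁻¹, leaving this box short of usable modes and calling for about 1,800 lipids.

But I'm changing only the computer. The model, composition and temperature are hers, so the decoupling wavevector is too. An 18 nm box puts four distinct magnitudes comfortably below MARTINI's fitting limit of about 1 nm⁻¹, enough for three parameters. I'll keep the 1,024 lipids and her run length, give each replica its own velocity seed, and use her script as it stands.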